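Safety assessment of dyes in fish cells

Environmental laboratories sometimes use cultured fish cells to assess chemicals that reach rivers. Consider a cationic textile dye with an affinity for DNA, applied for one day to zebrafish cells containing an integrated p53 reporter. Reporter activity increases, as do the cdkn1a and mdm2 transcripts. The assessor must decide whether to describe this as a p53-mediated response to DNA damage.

Neither p53 involvement nor DNA damage follows from these observations. In human cells, doxorubicin and other intercalators that weaken nucleosomes can turn on integrated reporters with no functional p53. For at least one, the effect extends to natural target genes, so qPCR cannot rule it out.

The assessor should compare both endpoints in normal and matched tp53-deficient cells at closely spaced concentrations. Two reference chemicals make this interpretable. Etoposide produces DNA breaks without stripping histones and should need p53 to activate the reporter. Aclarubicin damages chromatin and should not need it. Because findings are inconsistent between laboratories and may not transfer to fish, test these expectations first.

Express results per cell, both as multiples of the solvent control and as differences from it, ensuring that deficient cells read above background. Loss of induction supports p53 mediation. Continued induction shows that another route contributes. In that event, measure chromatin-bound histones, comet tails and γH2AX. Histone loss with both DNA damage markers near baseline points to chromatin damage.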